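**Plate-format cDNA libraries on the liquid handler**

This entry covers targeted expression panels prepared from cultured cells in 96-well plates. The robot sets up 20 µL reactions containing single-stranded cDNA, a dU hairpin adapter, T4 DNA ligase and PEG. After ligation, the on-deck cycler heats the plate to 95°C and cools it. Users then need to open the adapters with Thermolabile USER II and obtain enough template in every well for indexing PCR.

1. Confirm that the adapter has a stem dU, because loop placement gives less complete cutting.
2. Add 30 µL water per well, transfer to a silica plate that retains short single strands, and purify. **Never skip this to save a transfer.** Enzyme dispensed into heated ligations opens only about one product molecule in ten, however well it cuts free adapter in buffer. Purification typically loses a tenth and allows most of what remains to open.
3. Collect 16 µL of aqueous eluate and dispense 2 µL of 10× CutSmart plus 2 µL of USER II (1 U/µL). Incubate for 15 minutes at 37°C. Raising the dose is not a proven alternative to step 2.
4. Purify once more, since released adapter pieces can form dimers with primers.
5. Reset the PCR cycle number by titration to prevent overamplification.
6. Validate each new plate type, because the expected recovery comes from model oligonucleotides on individual columns. Measure recovery with a product-sized oligonucleotide. Also process a defined-length mimic through ligation, heating and cleanup, then compare equal loads on a denaturing gel. For the intact ligated band, cleavage equals 1 − (signal with enzyme / signal without).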